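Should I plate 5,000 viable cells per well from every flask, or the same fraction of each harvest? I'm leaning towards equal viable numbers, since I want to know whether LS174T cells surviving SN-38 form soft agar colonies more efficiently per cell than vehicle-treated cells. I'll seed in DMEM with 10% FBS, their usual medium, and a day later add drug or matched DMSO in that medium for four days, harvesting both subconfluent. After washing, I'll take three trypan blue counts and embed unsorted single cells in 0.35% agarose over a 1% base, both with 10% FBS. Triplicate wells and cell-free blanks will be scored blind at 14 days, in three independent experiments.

Four days of SN-38 will probably leave far fewer cells than four days of DMSO. The same fraction of each harvest would therefore put different numbers into the agarose, and raw colony counts would blend killing and growth arrest with colony-forming ability. You could divide by the number plated afterwards, but the wells would still differ in density. Equal viable numbers supply the denominator your question needs.

Is trypan blue a fair definition of a survivor? It counts cells with intact membranes, including some that are permanently arrested or will die later. Those could lower the treated group's efficiency. Yet they belong to the population alive at harvest, which is the population you are asking about. Sorting them out would change the question. For the same reason, slower recovery is part of what a 14-day colony count measures.

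Could the groups differ for some reason other than the drug? Both remain in their usual medium with the same serum, and the DMSO is matched, so there is no medium switch to select one population. Both are harvested subconfluent, which removes the worry that overgrown controls would perform artificially badly. Washing and dilution into agarose should leave little free drug.

What about false colonies? LS174T cells tend to clump, and embedded aggregates could pass for clonal growth, but you are plating single cells. The 1% base keeps them from attaching to the plastic, the blanks reveal artefacts in the gel, and blind scoring limits biased judgement of borderline colonies. Three counts reduce error in the input, while three independent experiments show whether a difference recurs.

A higher efficiency could arise through selection of existing cells or through a change induced by the drug. Your question asks only whether survivors do better per cell, so it does not depend on separating those explanations.

Plate 5,000 viable cells per well from every flask, and run the rest as you have planned.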